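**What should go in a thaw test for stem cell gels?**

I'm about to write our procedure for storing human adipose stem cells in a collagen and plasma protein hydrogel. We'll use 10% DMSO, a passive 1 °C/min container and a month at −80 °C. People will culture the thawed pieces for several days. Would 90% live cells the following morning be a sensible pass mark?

**Best answer**

Next-day viability can be the same in gels that go on to recover well and gels that don't. Containers sharing your rating can differ about threefold in cooling time. By 96 hours, expect gels from a fast one to have roughly triple the dead fraction and a quarter of the IL-8, with flat cell density. About nine in ten cells are still alive, so your pass mark could miss it even then.

1. Log a dummy vial of medium in the loaded container. If −10 to −40 °C repeatedly takes about half an hour or a little more, go on to a pilot.
2. If it is much quicker, include a slower container in that pilot. Use a single batch, since batch differences rather than cooling could explain the poorer recovery.
3. At 24 and 96 hours, count total nuclei with Hoechst 33342 and dead nuclei with TO-PRO-3, and measure IL-8 by ELISA. Include unfrozen gels, and record dimensions, as shrinkage inflates density.

Change containers if the slower one does better. Make your pass mark a stable dead fraction, rising cell numbers and accumulating secretion.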